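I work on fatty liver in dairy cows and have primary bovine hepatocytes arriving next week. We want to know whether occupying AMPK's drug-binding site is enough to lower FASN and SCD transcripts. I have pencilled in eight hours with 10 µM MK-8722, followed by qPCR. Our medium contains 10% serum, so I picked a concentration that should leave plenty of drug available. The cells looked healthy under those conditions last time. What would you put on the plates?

Give the first plate to a dose series. At 10 µM, this compound can suppress respiration in cells that look perfectly well. AMP then rises and activates AMPK by a second route, so lower FASN would not show that drug binding was sufficient. Unmeasured serum binding is no justification for that concentration.

Treat for eight hours in your usual medium with 0, 0.1, 0.3, 1, 3 and 10 µM, keeping DMSO constant. Add phenformin wells to show what energy stress looks like. Probe for phosphorylated ACC, raptor and AMPK Thr172, then run your qPCR at the smallest concentration that gives strong ACC and raptor signals with Thr172 close to baseline. If cells are too scarce for this, start with about 1 µM.

Be wary wherever Thr172 climbs while ACC has levelled off. The drug can also shield Thr172 from phosphatases, so measure oxygen consumption before concluding that those cells are stressed.

The suggested window rests on brief treatments of a few other cell types. Your own titration should decide where it lies in bovine liver cells.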